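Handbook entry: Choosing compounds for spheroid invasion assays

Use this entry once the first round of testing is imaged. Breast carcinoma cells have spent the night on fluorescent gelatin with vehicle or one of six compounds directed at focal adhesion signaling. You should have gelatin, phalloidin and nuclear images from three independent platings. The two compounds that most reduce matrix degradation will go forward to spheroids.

Compounds are usually ranked by thresholded dark area per cell, but this also counts gelatin ripped off the glass. A good inhibitor that changes how cells pull could finish last.

1. View raw gelatin beside phalloidin for every compound, because a coating that survives vehicle may fail under treatment.
2. Classify gaps with labels hidden. Sharp edges beside bright, bunched gelatin suggest tearing, whereas digestion leaves spots without bright rims.
3. Remove tears and folds before estimating background or thresholding. Outline them, since size filters also discard merged digestion spots.
4. Apply one threshold, and divide degraded area by nuclei from the same retained regions so that the counts match.
5. Record the percentage of cells with actin puncta over dark spots, which can vary independently of area.
6. Report torn area and the fraction of cells excluded. Rank with and without exclusion across platings, because exclusion may remove the strongest responders.
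7. Leave a compound unranked, as unquantifiable, if its gaps cannot be classified.

These visual criteria are unvalidated, so check doubtful compounds with GM6001, which should suppress digestion and leave tears.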